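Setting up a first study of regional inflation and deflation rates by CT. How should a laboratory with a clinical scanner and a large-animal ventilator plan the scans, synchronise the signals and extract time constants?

I would use axial cine scanning with a stationary table during pressure steps in an anaesthetised, paralysed animal. Pressure control approximates a step, whereas constant flow imposes its own filling rate.

Start with 5 to 20 cmH2O and back, holding each for about five seconds, after a standard recruitment manoeuvre. Record three cycles each at apical, hilar and basal levels. Try 100 to 120 kVp, 100 to 200 mA, 2.5 to 5 mm slices and the fastest rotation, with half-scan reconstructions every 0.1 seconds. Add whole-lung holds at both pressures to check tissue movement through the slice. In pigs, inflation can carry denser cranial lung into a slice between the heart and diaphragm, masking part of the density fall. This may not hold everywhere, so check the density gradient across three adjacent cine slices.

Record airway pressure, flow and the scanner's X-ray-on signal on one digitiser at 200 Hz or more. Without that signal, image a syringe plunger moved by airway pressure. Rehearse on a test lung to measure delays.

Divide the lung into ventral, middle and dorsal regions, exclude large vessels, and estimate gas fraction as HU divided by -1000. Fit an exponential with an offset to inflation and deflation separately, adding a second only if the residuals consistently require it. Compare the results with expired-volume time constants.

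Time constants near or below the acquisition window are unreliable, and overlapping reconstructions do not fix that. For those, try gating over repeated breaths or electrical impedance tomography.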